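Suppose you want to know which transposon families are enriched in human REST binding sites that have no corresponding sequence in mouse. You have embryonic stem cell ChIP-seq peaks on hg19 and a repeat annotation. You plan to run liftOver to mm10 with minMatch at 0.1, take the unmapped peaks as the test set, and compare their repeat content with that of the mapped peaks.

The enrichment depends on which peaks enter the test set. Here liftOver leaves about 30% unplaced, as does Ensembl's EPO multispecies alignment (release 73), but their failures overlap only partly, leaving about 15% that neither places. Query every peak against EPO too, accepting one or more bases aligned to mouse bases. Placements from a single source are of unproven accuracy, so sample a few hundred, require 10% aligned, and compare flanking genes, tightening the cutoff if gene order breaks. Then test for transposon enrichment in the peaks that fail both sources.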